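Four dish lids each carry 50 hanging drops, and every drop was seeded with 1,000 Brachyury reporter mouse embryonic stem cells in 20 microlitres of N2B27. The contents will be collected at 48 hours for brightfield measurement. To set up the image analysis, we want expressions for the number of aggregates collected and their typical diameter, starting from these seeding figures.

The deciding detail is N2B27 in a hanging drop. Cells coalesce singly in serum-plus-LIF drops or round-bottomed wells, but here they typically form multiple unequal aggregates, so 200 underestimates the number made.

Let drops average k aggregates, with fraction r recovered. Collection then gives 200kr. Sharing 1,000 cells leaves at most 1,000/k founders per aggregate on average. Since volume follows cell number, diameter scales as k^(-1/3), although this equal-sphere approximation hides the spread.

Existing evidence does not fix k. Obtain it, and the size range, by photographing roughly ten drops before collection.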